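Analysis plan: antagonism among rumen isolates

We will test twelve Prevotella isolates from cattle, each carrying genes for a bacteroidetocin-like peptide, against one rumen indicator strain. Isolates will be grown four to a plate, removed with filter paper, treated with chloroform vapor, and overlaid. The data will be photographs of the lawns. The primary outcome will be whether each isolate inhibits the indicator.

Bacteroides making bacteroidetocin A or B often leave streaks far from their blotted spots, so nearest-spot scoring could misassign these related activities too. We will mark footprints before blotting, inspect entire lawns, and leave irregular clearing unassigned. Every possible source will then be retested alone in duplicate, alongside an identically processed producer-free plate.

Gaps in that control will mean correcting the technique and repeating. With an intact control, no clearing will leave the patch unconfirmed, and compact zones will be scored normally. An isolate whose stray clearing recurs will be recorded as inhibitory and plated separately thereafter.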